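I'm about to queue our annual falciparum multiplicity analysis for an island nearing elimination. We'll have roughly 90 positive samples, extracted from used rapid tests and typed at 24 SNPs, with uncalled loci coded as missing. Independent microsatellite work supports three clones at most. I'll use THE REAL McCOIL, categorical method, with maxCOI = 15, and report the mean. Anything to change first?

Yes, the ceiling, which is five times what you have reason to expect. Headroom looks free, but a model with little information per sample can end up using it, possibly because errors pass between quantities fitted together.

With 24 SNPs and some gaps, a few inflated samples could lift your mean enough to suggest that elimination is slipping.

Having no heterozygous calls doesn't protect a sample. At low transmission, a loose maxCOI can let single clones score very high, especially those with many missing or minor-allele calls. This is known from simulation, and isn't fully explained.

Use maxCOI = 3 and start M0 at 1 or 2. Rerun at 6 and 15, checking sample by sample. Disregard leaps in homozygous samples, and adopt a higher cap only if those at three show heterozygosity supporting more clones.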